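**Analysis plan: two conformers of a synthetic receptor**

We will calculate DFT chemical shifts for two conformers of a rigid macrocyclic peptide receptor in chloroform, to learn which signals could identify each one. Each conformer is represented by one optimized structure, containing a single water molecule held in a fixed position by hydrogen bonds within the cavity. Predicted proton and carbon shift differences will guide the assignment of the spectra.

**Rationale.** Explicit water is a concern when compact and extended states of a disordered, proline-rich peptide are compared using roughly five snapshots each. A shell of simulation waters then removes most of the shift separation. Such work calls for screening all nuclei with empirical predictors before continuum-only DFT, with a check of both solvent treatments because results are not uniform across laboratories.

Our models have no sampled solvent shell. Their only water holds its position and forms part of each structure. Deleting it would break the cavity's hydrogen bonds and change the species being compared.

**Procedure.** We will confirm that each hydrated structure is an energy minimum, then calculate shieldings with the same functional, basis set and chloroform continuum. Shieldings will be converted to shifts against tetramethylsilane calculated at that level. We will tabulate the difference between conformers for every proton and carbon, and base assignments on differences that are large relative to the method's expected error. The bound water will be included in every receptor calculation.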